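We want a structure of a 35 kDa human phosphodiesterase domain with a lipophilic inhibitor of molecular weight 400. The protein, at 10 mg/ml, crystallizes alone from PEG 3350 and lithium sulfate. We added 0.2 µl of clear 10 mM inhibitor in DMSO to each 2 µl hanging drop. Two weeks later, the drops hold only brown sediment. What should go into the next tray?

Remake the stock from powder, at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. One milligram needs 100,000/400 = 250 µl. Keep adding 0.2 µl per 2 µl drop.

The reason follows from how the drop is made. Everything in the stock is diluted by 2.2/0.2, or elevenfold, giving 0.9 mM inhibitor in 9% DMSO. A lipophilic compound's solubility usually falls far more than elevenfold on moving from neat DMSO into salty water. The surplus can precipitate heavily enough to prevent crystal growth. The same dilution of the new stock leaves 2.3% Cremophor, which probably holds the compound in micelles. Simply adding less inhibitor could leave binding sites empty.

Evidence for this recipe is thin, so run it beside DMSO, each with protein-free and inhibitor-free drops. Sediment without protein implicates the compound, while sediment without inhibitor suggests that the protein tolerates the solvent or reservoir poorly. If crystals grow, confirm binding with an omit map.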